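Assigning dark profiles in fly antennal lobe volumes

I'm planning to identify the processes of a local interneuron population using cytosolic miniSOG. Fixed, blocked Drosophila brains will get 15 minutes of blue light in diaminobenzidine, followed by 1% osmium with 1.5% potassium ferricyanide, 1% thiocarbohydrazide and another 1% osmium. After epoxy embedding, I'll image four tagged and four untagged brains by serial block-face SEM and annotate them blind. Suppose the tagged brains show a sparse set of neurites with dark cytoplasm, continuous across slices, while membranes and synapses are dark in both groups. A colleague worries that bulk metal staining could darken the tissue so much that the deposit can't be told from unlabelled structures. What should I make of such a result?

Under blue light, miniSOG generates singlet oxygen, which polymerises diaminobenzidine into an insoluble deposit close to the tag. That polymer binds osmium strongly, so a cytosolic tag produces a neurite with an electron-dense interior. Your osmium–ferricyanide, thiocarbohydrazide and second osmium sequence also builds up metal on membranes and synaptic specialisations, while leaving ordinary cytoplasm comparatively pale. Thiocarbohydrazide links additional osmium to osmium already bound, so it strengthens the deposit as well as the membranes.

For your colleague's concern to matter, unlabelled cytoplasm would have to become nearly as dark as labelled cytoplasm. You would then see widespread filled profiles in both groups, or be unable to pick out a distinct population in either. The result you describe shows neither pattern. The darkness shared by both groups is in membranes and synapses, where it belongs, while the tagged brains contain a sparse set of filled neurites that stand out from their neighbours.

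The untagged brains have been through the same illumination and staining, so they account for metal background, endogenous diaminobenzidine reaction and any dark profiles caused by handling. Blind annotation keeps expectation from creating the difference. Continuity across slices also shows that you are following cellular processes, since stray precipitate or a blemish on the block face would not track a neurite through the volume.

You can therefore read the dark, continuous neurites found in the tagged brains as the miniSOG-labelled processes of your local interneuron population. The staining has left enough contrast to identify them, and there is no reason to lighten it. Trace them by their filled cytoplasm, and use the dark membranes and synapses to define their boundaries and contacts.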